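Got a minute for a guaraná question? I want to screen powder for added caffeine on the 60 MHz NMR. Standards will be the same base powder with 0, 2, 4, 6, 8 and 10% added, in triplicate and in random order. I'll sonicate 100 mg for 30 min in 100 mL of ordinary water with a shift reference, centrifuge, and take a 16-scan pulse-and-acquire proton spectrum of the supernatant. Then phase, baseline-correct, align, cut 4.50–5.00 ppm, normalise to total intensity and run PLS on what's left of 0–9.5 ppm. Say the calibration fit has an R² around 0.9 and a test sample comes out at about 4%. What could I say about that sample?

Let's follow the caffeine. At 4% added, our 100 mg of powder holds 4 mg extra. Sonication should dissolve most of it, with a little left in the pellet, but it goes into 100 mL. That gives us 0.04 mg/mL, or about 0.2 mM, and even our top standard adds only 0.5 mM.

In the tube, each methyl signal from that addition represents 0.6 mM of protons beside 110 M from water, a ratio approaching 200,000 to one. Sixteen scans at 60 MHz would put it around the detection limit even in favourable conditions, and unsuppressed water forces us to keep the receiver gain low.

Now we cut out the water, but our window extends only 15 Hz either side of its centre. The caffeine methyls lie roughly 50 to 90 Hz away. For an ideal water line 1 Hz wide, the tail there is still roughly five to twenty times their height. Baseline correction removes the smooth part, but small changes in shimming or phase can leave errors as large as our signal. When we normalise, we then divide mainly by leftover water, so its variation enters every point.

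Finally, PLS receives eighteen spectra with thousands of variables. A few components can fit noise and water shape to an R² of 0.9 without using caffeine at all. Random order protects us against drift, but not against that chance fitting.

So we could say nothing reliable about that sample, including whether caffeine was added. The 4% is probably a weak model returning something near the calibration mean of 5%. We should extract 100 mg into about 1 mL, use D₂O or water suppression, and collect more scans. Then we should confirm that the caffeine peaks are visible, drive the model and predict held-out preparations. For a different base powder, we must also allow for its natural caffeine content.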